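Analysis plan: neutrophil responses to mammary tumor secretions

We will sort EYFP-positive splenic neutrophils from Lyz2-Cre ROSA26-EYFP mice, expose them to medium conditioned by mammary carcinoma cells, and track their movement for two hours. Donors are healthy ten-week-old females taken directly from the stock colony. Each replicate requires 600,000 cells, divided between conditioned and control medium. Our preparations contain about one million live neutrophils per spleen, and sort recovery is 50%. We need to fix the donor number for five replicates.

Donor numbers will be based on the usual labeling rate for healthy splenic neutrophils, roughly 60–80%.

That rate would be unsafe if we were recovering cells from a tumor, where Lyz2-Cre may mark only about a fifth of neutrophils, even in homozygotes. The evidence for that shortfall is mixed across labs, so any later work on tumor digests should check it in a pilot. Our donors, however, have no tumors, and their cells meet the conditioned medium only after sorting. The medium therefore cannot affect the number collected.

Expected yield is live neutrophils × labeled fraction × recovery, or 1,000,000 × 0.7 × 0.5 = 350,000 cells per donor. Dividing 600,000 by this and rounding up gives two donors per replicate, and ten in total. Two donors would just meet the requirement at 60% labeling.

We will record the EYFP-positive share of CD11b+ Ly6G+ cells during each routine sort. Migration speed will be compared between media within each donor pool, with the pool as the unit of replication.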